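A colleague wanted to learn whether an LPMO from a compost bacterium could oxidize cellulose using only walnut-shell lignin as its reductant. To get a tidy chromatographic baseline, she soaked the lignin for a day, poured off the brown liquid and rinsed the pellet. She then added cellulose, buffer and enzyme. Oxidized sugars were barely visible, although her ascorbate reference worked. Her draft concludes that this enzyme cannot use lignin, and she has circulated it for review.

Oxidized sugar peaks appear only after a donor has reduced the enzyme's copper. With lignin, small dissolved phenolics seem to make that delivery, and the solid does not readily replenish them. The brown liquid may therefore have carried away what the enzyme needed. Traces from a rinsed pellet cannot establish that the enzyme is unable to use lignin.

I recommend repeating the assay with dry, unwashed lignin at 10 mg/mL, 2% w/v swollen cellulose and 25 mg enzyme per gram of cellulose, all brought together in buffer at once. Shake for 24 hours at a pH and temperature that suit the enzyme. Handle the background with no-enzyme and no-donor blanks, and retain a 1 mM ascorbate reference.

Simply keeping the liquid is no guarantee, because lignin left warm with cellulose for a day can also yield less.

This advice rests on limited work with a fungal enzyme, and other groups' findings are mixed. She should check it by running fresh whole lignin, its extract and the rinsed solid in replicate before revising her conclusion.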